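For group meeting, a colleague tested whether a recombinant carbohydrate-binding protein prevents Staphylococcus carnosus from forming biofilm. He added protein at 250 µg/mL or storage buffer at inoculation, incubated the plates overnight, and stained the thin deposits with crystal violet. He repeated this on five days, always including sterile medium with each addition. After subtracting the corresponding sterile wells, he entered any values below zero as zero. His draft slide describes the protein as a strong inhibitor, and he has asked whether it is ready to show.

Reanalyse both cultures against one blank, sterile medium with buffer, and show the sterile protein wells separately as an interference control. The present calculation assumes that protein adds the same stain whether or not bacteria are there. It can add more in sterile medium, in which case subtraction creates apparent inhibition. Replacing negatives with zero hides the warning sign.

1. Recover the raw absorbances and confirm that all wells were processed identically. For each plate, average the protein cultures (Cp), buffer cultures (Cb), sterile protein wells (Sp) and sterile buffer wells (Sb).

2. Plot these four groups uncorrected. Cb must clearly exceed Sb, or there is too little biofilm to reveal inhibition.

3. Present Cp − Sb and Cb − Sb. Test their difference, D = Cp − Cb, using the five days as the independent replicates.

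4. Give the interference, I = Sp − Sb, its own panel.

5. Compare Sp with Cp. A background cannot be larger than the total that contains it, so an Sp clearly above Cp rules out the original subtraction. An Sp below Cp does not validate it.

6. Show how much the blank matters. If a fraction f of the interference persists in cultures, the true effect is D − fI. For f between zero and one, this runs from D − I to D, apart from sampling error. His subtraction picked the most inhibitory end, while the common blank gives the upper end.

7. Rewrite the conclusion from D. If it is near zero, report no detectable change in staining and disclose the interference. A positive value smaller than I may be an artefact, whereas a clearly negative value cannot come from extra dye retention. Settle doubtful cases by microscopy or viable counts of attached cells.

Protein probably coats the plastic, and bacteria may digest it or compete for the surface, but these explanations are untested and the problem's frequency is unknown. His own controls must guide him. Separate blanks would be acceptable if I were negligible, or if the background were shown to be equal with and without cells.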